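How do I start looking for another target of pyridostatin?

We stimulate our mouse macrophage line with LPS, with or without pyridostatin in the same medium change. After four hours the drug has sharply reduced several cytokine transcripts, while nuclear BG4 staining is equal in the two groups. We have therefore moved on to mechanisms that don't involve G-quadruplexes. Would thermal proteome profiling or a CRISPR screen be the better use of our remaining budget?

Hold off on both, because your two groups cannot rule out G-quadruplexes. Concurrent LPS can abolish pyridostatin's effect on BG4 staining while leaving cytokine suppression intact. A compound that does stabilize these structures could produce exactly your result.

The missing experiment is drug versus vehicle in cells that never see LPS. Keep your line, concentration and four-hour exposure, and make sure that concentration leaves LPS-treated cells alive. Record BG4 intensity for each nucleus, then compute mean with drug / mean with vehicle for three separate cultures. Run your original two groups alongside. This behavior has not been established across macrophage lines, and having all four conditions tests it in yours.

If the ratio is reliably greater than one, the drug stabilizes G-quadruplexes in your cells, and your reason for abandoning that mechanism is gone. It would still be unproven as the cause of the transcript changes. If the ratio stays around one, verify that the stain can detect an increase in cells known to respond before paying for a target search.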